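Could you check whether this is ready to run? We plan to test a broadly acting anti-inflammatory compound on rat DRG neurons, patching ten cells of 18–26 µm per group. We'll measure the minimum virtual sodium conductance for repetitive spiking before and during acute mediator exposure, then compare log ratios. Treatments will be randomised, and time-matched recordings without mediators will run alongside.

Drift during whole-cell recording would be most people's concern, but your time-matched recordings will measure that.

I'd pause instead over how far your chosen subjects can travel. Where different baselines converge on one final level, the lowest baseline yields the smallest effect, while measurement error needn't shrink to match. Small DRG neurons have that low baseline, since they are on the verge of repetitive firing. Your vehicle group will shift so little that a useful compound will probably seem inactive.

So it isn't ready yet. Switch to transiently firing cells above 30 µm, where mediators remove about 45–65% of the threshold, as opposed to 10–30%. Determine it from −65 mV at the rheobase belonging to each condition. Replace the log ratios with absolute differences, adjusted for baseline, because strong responders can reach zero and must stay in the analysis.

Finally, revisit your numbers. With a vehicle shift near 0.16 nS/pF and a standard deviation near 0.09, detecting half block with 80% power takes about twenty cells per group. Those inputs are provisional, so check both in a vehicle pilot, and allow extra cells for larger neurons that won't convert before the clamp destabilises.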